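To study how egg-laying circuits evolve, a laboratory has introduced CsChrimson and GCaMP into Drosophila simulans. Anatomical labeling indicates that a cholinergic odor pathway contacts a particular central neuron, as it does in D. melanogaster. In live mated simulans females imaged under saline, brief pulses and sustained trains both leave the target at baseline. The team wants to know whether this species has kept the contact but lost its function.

GCaMP reports the net outcome of excitation and inhibition. As a rough model, write the response as R = k × max(0, E − I − T), where k is a gain, E is evoked excitation, I is inhibition and T is the detection threshold.

Then R = 0 implies only that E ≤ I + T. A lost connection and a strongly inhibited one look identical, and changing pulse patterns may never cross that limit. The informative move is to lower I.

Bathe the brain for 15 minutes in 150 µM picrotoxin and 50 µM CGP54626 to block inhibitory chloride channels and GABA-B receptors. Keep the drugs present, restimulate, and image the contacted dendrites. These doses come from one connection and need checking in simulans, so also test 300 µM picrotoxin.

Lowering I releases unrelated activity as well. Accept only light-locked responses missing from drug-treated, retinal-free females, and report the saline data too. Such responses support a retained, possibly indirect pathway, whereas further silence cannot establish evolutionary loss.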